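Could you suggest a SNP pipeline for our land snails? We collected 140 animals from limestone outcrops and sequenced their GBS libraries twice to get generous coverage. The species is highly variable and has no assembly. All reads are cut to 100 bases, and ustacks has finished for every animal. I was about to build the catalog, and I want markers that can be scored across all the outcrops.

Build it with another pass of ustacks. The standard merger, cstacks, can discard most shared tags without warning, and generous coverage may make that worse.

Write every snail's consensus sequences into one FASTQ, with unique names containing the animal's ID and uniform high qualities. Run ustacks on it with `-m 1 -M 2 -N 4`. A depth of one is essential because each record already stands for a locus. Retain clusters containing at least 70 different snails.

Next, search those tags against themselves with blastn and keep one per group at 98% identity or above. If two alleles remain as separate references, their reads part company and the SNP disappears. Map the trimmed reads with Bowtie 2 and call with GATK, requiring about eight reads per genotype.

Support for this comes from a few plants and older software, so also run cstacks and confirm that you recover nearly all its shared tags. Screen for repeats unless your enzyme was methylation-sensitive, and do so anyway if unsure how it samples snail DNA.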